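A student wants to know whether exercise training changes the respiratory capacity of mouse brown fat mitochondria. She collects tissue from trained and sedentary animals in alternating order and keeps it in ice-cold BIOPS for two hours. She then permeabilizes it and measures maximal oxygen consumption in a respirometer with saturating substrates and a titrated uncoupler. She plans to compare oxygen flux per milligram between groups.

**1. When does cold storage distort measurements of fat metabolism?**

It does so when the outcome is basal heat from intact explants. Hours on ice can halve that output in brown fat while sparing stimulated heat, so such explants should wait in DMEM at 37 °C, for up to six hours.

**2. Does that concern apply here?**

No. She measures mitochondrial capacity in permeabilized tissue and supplies the substrates herself. Intact resting metabolism is not her outcome.

**3. How should she proceed?**

She should keep using cold BIOPS, which is standard for this assay, and compare fluxes as planned.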